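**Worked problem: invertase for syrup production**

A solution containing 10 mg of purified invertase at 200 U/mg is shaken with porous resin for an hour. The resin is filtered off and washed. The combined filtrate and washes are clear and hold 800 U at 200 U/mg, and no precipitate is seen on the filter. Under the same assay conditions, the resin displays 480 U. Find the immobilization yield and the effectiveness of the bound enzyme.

Lost activity overstates binding when shaking with a carrier inactivates enzyme that remains dissolved. The sign is a fall in the specific activity of the unbound enzyme, and both answers must then come from protein depletion. Here the specific activity is 200 U/mg before and after, so the ordinary activity calculation is valid.

Of the 2,000 U offered, 1,200 U left the solution. The yield is therefore 1,200/2,000, or 60%. Effectiveness is the activity on the resin divided by the activity removed, which is 480/1,200, or 40%.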